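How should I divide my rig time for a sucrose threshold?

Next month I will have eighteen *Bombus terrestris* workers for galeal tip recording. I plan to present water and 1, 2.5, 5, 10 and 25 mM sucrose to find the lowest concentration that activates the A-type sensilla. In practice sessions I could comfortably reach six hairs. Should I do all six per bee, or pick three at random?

Use the three nearest the tip in every bee. Hairs 4–6 respond more strongly to water, with spikes you cannot distinguish from the main sugar neuron's. Either of your plans would put about half your recordings on them.

Your blank will not repair this. Nonstimulating sugars silence water firing above about 10 mM, and sucrose probably suppresses it too. Subtraction then removes spikes that are no longer there, hiding weak sugar responses. An additive position term likewise assumes a constant background.

Present water first and leave at least three minutes between contacts. Count from 0.1 to 1.1 seconds after the artifact, dropping the extra spike in doublets under 2.5 ms. Fit `spikes ~ concentration + (1|bee) + (1|bee:hair)` with concentration as a factor. Report the first step significantly above water after multiplicity correction, alongside the preceding step.

The hair pattern has little replication, so spend your first session applying water to all six positions and checking residual background with a lactose series. Settle the positions before viewing any sucrose data.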